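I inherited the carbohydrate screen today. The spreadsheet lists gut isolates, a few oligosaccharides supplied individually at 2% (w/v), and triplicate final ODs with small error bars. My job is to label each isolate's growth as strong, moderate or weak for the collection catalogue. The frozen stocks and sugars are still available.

Labels assigned this afternoon could permanently list a strong grower as moderate. Yield can decline at high oligosaccharide concentrations, so 2% may hide close to half of what an isolate can achieve. Small error bars only tell me that the reading is repeatable.

I need lower concentrations first. I'll take a known utilizer and every apparently weak or moderate isolate through 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, changing neither inoculum nor medium strength. Lactose and no-sugar controls go alongside. I'll collect full curves from three biological replicates over roughly 72 hours to catch any second growth phase.

Then I'll plot blank-corrected endpoints, locate each peak and confirm it in a fresh run. Each entry gets its ODs with concentrations, its shortfall of 1 − (OD at 2% / peak OD), and any revised label.

I won't write "acid-limited" on the strength of a low plateau, and I can't just double the old values. The effect is too thinly documented to assume for these isolates. Anything I can't retest gets marked as measured at 2% only, possibly below its maximum.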